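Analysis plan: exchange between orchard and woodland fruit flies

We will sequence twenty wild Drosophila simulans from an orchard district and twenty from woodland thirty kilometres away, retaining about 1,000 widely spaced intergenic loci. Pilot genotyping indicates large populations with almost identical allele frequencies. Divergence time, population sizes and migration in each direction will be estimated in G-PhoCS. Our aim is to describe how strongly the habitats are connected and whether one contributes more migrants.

The customary analysis takes both migration rates from a single chain, but above roughly one effective migrant per generation their sizes and ranking may not be reproducible. Our flies may be close to panmixia, which probably leaves little directional signal.

We will therefore run four chains with distinct seeds. Each will yield its own Nm(i to j) = M(i to j) × θ(j) / 4, from the mutation-scaled migration rate and recipient size. All will be reported, and inconsistent chains will not be pooled.

If both directions fall below about 1 and agree across chains, we will present them with credible intervals. If either is higher, our default conclusion will be high gene flow of unknown direction, checked against FST.

Departing from that default will require agreement among chains and successful validation. We will simulate our demography and sampling with unidirectional and symmetric migration (Nm = 0.01, 0.1, 1, 2 and 10). Replicate fits under identical settings must recover true directions without creating false asymmetry. These fits will also test the cutoff, whose generality is uncertain.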